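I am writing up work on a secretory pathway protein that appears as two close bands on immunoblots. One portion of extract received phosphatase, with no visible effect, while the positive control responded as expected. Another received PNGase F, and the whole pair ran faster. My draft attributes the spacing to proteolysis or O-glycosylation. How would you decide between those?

Your phosphatase has only ever met this protein with its N-glycans attached. That leaves phosphorylation open, because a pair can withstand either digest and merge after the two together. Sugars might mask the mobility change, or sugars or folding might protect the phosphate. The positive control establishes only that the enzyme was active.

Before pursuing either explanation, denature an extract containing protease inhibitors but no phosphatase inhibitors, and add nonionic detergent to counter the SDS. Divide it among no enzyme, each enzyme singly, and PNGase F followed by phosphatase. Keep buffers, cofactors and incubations identical.

What matters most is the spacing in the PNGase F lane beside that in the combined lane. Merging points to phosphorylation, provided that total signal is retained and inhibited phosphatase leaves the pair intact. Persistence after complete digestion strengthens your two candidates, along with alternative initiation, though resistant phosphate remains possible.

Evidence for this false negative is limited, and its frequency is unknown. Until you have checked, write that the glycosylated protein's mobility was unchanged and that phosphorylation remains unresolved.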